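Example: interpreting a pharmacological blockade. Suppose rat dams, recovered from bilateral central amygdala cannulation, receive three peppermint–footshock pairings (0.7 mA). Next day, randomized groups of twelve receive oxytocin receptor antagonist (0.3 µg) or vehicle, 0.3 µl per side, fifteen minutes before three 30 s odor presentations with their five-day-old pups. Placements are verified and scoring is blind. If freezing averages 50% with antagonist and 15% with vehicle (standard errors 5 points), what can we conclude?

If I follow one dam through the test, she is lifted from her nest, held for the infusion and left for fifteen minutes, then smells yesterday's shock-paired odor with helpless pups beside her. That wait allows local drug diffusion and some settling, and three brief presentations should fall within the antagonist's action. She is still lactating, still receiving pup cues and unlikely to extinguish much in ninety seconds of odor, so I am measuring the intended state.

I do wonder whether the cannulas, fluid or handling have disturbed her defensive or maternal behavior. However, she has recovered from surgery, 0.3 µl is a modest volume, and vehicle dams go through the same procedure. To create this gap, damage or stress would have to fall much more heavily on one randomized group, which is unlikely. Damage to the central amygdala generally reduces freezing and might lower both baselines, but the antagonist dams show that the implanted circuit can still support a strong response.

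Could she simply be sedated and scored as freezing? That would have to immobilize her for an extra third of the odor period, which I would not expect from this small local dose. The videos can show whether she moves normally before the first odor and then adopts a tense, motionless posture.

I conclude that the antagonist increases freezing by about 35 percentage points, with a standard error near 7 and a rough 95% interval of 20 to 50. This supports the reading that endogenous oxytocin receptor signaling in the central amygdala region restrains freezing when a mother meets a learned threat with her young pups. Showing that the effect depends on the pups would take a comparison with dams tested alone, and showing that it frees her to protect them would take scoring of those behaviors.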